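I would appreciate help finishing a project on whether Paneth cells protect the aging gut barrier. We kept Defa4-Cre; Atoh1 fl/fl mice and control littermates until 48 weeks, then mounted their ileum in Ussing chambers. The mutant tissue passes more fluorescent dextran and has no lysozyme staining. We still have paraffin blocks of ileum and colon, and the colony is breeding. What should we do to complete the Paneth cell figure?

First establish which cells are missing. By 48 weeks, expect this cross to have lost secretory cells broadly in the small intestine, while sparing the colon. The evidence is limited and comes from inflamed mice, so check your blocks.

Count MUC2-positive and chromogranin A-positive cells per crypt-villus unit against littermates, using colon as the positive staining control. Score DCLK1 separately, because ileal tuft cells can develop without Atoh1. If the loss is broad, relate the leak to general secretory deficiency. For a Paneth claim, repeat in similarly validated 6-to-10-week-old mice and corroborate by independent ablation.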